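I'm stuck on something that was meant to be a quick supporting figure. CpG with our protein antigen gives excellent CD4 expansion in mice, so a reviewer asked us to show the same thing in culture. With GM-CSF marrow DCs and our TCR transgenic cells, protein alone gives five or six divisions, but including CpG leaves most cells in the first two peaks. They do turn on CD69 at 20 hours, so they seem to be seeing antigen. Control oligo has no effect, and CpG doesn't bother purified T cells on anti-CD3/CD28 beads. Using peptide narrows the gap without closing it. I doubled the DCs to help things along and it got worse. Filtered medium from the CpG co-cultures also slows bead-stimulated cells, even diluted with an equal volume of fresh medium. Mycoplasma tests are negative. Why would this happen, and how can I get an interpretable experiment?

CpG is most likely making the macrophage-like cells in your GM-CSF cultures suppressive, through nitric oxide and prostaglandin E2 together. That fits intact CD69 and worse results with more DCs, and a closed well concentrates inhibitors in a way a lymph node doesn't. These causes can coexist:

1. Nitric oxide arrests division. Measure nitrite by Griess assay and block production with 0.5 mM L-NMMA. It is too short-lived to readily explain your medium transfer, though.
2. Prostaglandin E2 probably explains the transferable part. Measure it by ELISA and block production with 10 µM indomethacin. IL-10 or type I interferon could contribute, so try receptor-blocking antibodies at 10 µg/ml next.
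3. Arginine or glucose depletion is less likely, given suppression after dilution. Feeding on day two should help.

Run one plate with and without CpG, comparing solvent, L-NMMA, indomethacin and both, added from the start. Either alone may rescue little because the other pathway still suppresses. Compare CpG with protein alone within each arm, since the inhibitors raise that baseline too. Report the uninhibited result alongside, as rescued proliferation needn't reflect adjuvant strength in mice.

For the figure, pulse DCs with protein, with or without CpG, for four to six hours. Wash three times, then plate at 1:10, 1:30 and 1:100 with 50,000 T cells. Washed DCs may still suppress, so include wells with both inhibitors. Titrate the protein down until it alone gives only one or two divisions, since five or six leaves little room for improvement. Report live cell counts alongside division.

If suppression persists, switch to splenic or Flt3L-derived DCs, which better represent the cells priming in your mice.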